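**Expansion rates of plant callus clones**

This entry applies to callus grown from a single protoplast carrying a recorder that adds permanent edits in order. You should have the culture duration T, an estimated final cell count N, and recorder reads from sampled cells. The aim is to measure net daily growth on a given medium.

1. Estimate branching order and dates together in SciPhy, with origin T. Re-dating a locked UPGMA topology with an editing model can more than double apparent growth.
2. If computing is scarce, multiply order-aware UPGMA branches by T/(root height) and fit a birth-death-sampling model without altering them. This requires steady, unsaturated editing.
3. Let the sampling fraction vary, because fixing its counted value can distort net growth, r.
4. Compare exp(rT) with N and ln(2)/r with known doubling times, because the evidence is slim and may not transfer to callus.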